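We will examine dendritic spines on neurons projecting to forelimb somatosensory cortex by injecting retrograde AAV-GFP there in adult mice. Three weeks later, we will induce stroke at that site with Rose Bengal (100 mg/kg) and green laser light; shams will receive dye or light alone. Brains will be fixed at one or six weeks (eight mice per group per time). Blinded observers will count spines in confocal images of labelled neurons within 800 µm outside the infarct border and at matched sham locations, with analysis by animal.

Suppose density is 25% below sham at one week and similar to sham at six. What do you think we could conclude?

Because labelling precedes the stroke, GFP marks neurons that originally projected to the injured site. Some could die after losing that target, leaving resilient survivors. However, adult cortical neurons usually have collaterals that sustain them, and photothrombotic death is concentrated in the core and a narrow rim. Losing the worst affected cells early would also tend to understate the one-week deficit. To mimic recovery, roughly a quarter of the neurons would have to be almost spineless at one week and then die, or half would have to be at half density. That is unlikely across an 800 µm band.

Tissue distortion is another possibility, since the infarct contracts and draws its border inward. Yet swelling would need to lengthen dendrites by a third to explain the deficit, and oedema is subsiding by one week. Comparing matched layers and distances from the border should limit sampling differences.

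The supported conclusion is that surviving peri-infarct neurons that projected to forelimb cortex lose about a quarter of their spine density by one week and return to about sham levels by six, most likely through net spine formation. Fixed tissue cannot show whether the original connections or their function were restored, or whether neighbouring unlabelled neurons behave differently.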